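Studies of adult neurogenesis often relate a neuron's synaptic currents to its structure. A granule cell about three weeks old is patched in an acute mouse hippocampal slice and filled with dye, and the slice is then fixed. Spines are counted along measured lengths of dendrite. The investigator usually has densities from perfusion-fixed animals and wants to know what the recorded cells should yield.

Although bright fills might seem to promise higher counts, these immature cells can show about 45% fewer spines per micrometer, possibly because new spines retract. Spine gains in sliced CA1 should not be extrapolated to them. Estimate filled density as 0.56 times a perfused baseline matched for cell age and layer. Evidence for this factor is limited, so replace it with the ratio of filled to perfused means from a pilot. Compare treatments within one preparation and never pool across preparations. Because the drop appears proportional, treatment ratios transfer better than absolute densities.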